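A hasty reader of an immunoblot might declare claudin-23 absent from colon cells because nothing appears at its predicted size. The protein can run several times larger, probably in assemblies that withstand detergent. Trimming the membrane to the expected region throws the real band away.

Prion tests have a similar trap. The disease protein normally survives digestion as a shortened fragment, but on steel it can survive at unchanged size, possibly because attachment protects it. Demanding shortening misses contamination. Both criteria describe familiar specimens and reject real ones that differ.

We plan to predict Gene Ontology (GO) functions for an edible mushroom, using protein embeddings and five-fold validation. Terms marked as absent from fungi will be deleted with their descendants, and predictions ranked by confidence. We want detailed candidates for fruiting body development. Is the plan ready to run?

Here too, a definition excludes candidates before their evidence is examined, so unconventional members will vanish together. The taxon constraint is the expected band position, and deleting its branch is trimming the membrane.

In plants, this removes real biology: epidermal cell fate specification is curated for root genes beneath an ancestor marked as non-plant. For fungi it is a suspicion, and would make development look poorer than it is. Check first by listing experimentally supported fungal terms that the deletion would remove.

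If any are valid, build the allowed set upward. Collect experimental annotations from all fungi, add terms restricted to fungi, and include every ancestor. Use the constraints to flag conflicts, then judge each from its supporting annotations. Replace any prediction outside the set with its most specific allowed ancestor on every upward path, treating these replacements as hypotheses.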